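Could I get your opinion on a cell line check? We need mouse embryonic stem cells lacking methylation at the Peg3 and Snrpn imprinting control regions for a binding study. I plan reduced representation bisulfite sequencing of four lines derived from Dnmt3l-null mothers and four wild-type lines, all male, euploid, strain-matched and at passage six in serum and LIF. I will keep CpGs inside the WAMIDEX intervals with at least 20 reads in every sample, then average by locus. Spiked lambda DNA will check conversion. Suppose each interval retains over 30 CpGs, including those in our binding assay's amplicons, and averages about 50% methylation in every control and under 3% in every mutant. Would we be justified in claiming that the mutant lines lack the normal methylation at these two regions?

A reading under 3% is hard to produce by accident with bisulfite. Incomplete conversion leaves unmethylated cytosines looking methylated, so it would push your mutants upward, and the lambda spike will measure it anyway. Hydroxymethylcytosine also reads as methylated, so it cannot be hiding behind a low value. Overly harsh conversion, or PCR favoring unmethylated molecules, could pull the numbers down, but either would affect your controls too. They sit at 50%, just where one methylated and one unmethylated allele should put them.

Reduced representation sequencing sees only some of the genome, so it matters whether you have sampled the DNA you care about. With a handful of CpGs at the edge of an interval, I would hesitate. You have over 30 at each locus, with at least 20 reads in every sample, including those in your binding amplicons. Averaging cannot conceal much, either. Among 30 equally weighted CpGs, just two remaining at the normal 50% would lift the mean above 3%.

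Imprints can drift in cultured stem cells, and female lines are especially prone to losing methylation. Yours are male, at an early passage and in serum and LIF, and all four matched controls have kept the expected level under those conditions. Losing the maternal chromosome could also remove the signal, since both loci lie on chromosome 7, but the lines are euploid. Replacement by a second paternal copy would have to occur in all four mutants and no controls, and even then the regions would be unmethylated. Meanwhile, oocytes need DNMT3L to establish these marks, so their absence is what the mothers' genotype predicts.

You cannot assign reads to a parent without distinguishing variants, but with a total this close to zero, neither allele can be substantially methylated. So yes, those results would justify saying that the mutant lines lack the normal methylation at these two regions, and I would be very confident of it. Run the check as planned and, with those numbers, go on to the binding study.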